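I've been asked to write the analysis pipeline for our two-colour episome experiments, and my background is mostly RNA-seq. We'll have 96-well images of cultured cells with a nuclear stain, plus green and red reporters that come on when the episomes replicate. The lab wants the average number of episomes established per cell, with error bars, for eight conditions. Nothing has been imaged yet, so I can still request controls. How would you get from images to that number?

I'd count the cells positive for each colour and apply a Poisson correction. Brightness won't give you the number, because replication obscures how many episomes started.

If g and r are the fractions of all cells that are green and red, each including doubles, the mean established per cell is -ln(1-g) - ln(1-r). For example, 40% green and 30% red gives 0.87. Report each colour's share too, since equal delivery doesn't guarantee equal establishment. Avoid the shortcut of converting the double-positive fraction alone, which assumes equal shares and underestimates if they differ.

- Correct uneven illumination, segment nuclei with Cellpose or StarDist, and remove debris and border cells.
- Measure background-subtracted intensity in each nucleus, or a surrounding ring for cytoplasmic reporters, and correct bleed-through.
- Set thresholds at about the 99.9th percentile of the non-replicating control, and check image overlays.
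- Pool fields into per-well counts of negative, green-only, red-only and double cells.
- Fit each colour with a binomial GLM with a complementary log-log link, using condition and experiment as terms. Exponentiating the linear predictor gives episomes per cell.

For error bars, sum the colours within each independent experiment and calculate a 95% t interval across experiments on the log scale. As in RNA-seq, biological replicates are your n. I'd request four experiments, each with three wells per condition and about 2,000 cells per well, in randomised positions.

Ask for these controls:

- Untransfected and single-colour wells give you background and bleed-through.
- Replication-dead episomes reveal reporter leak.
- A constitutive far-red marker identifies cells that received DNA.
- A pilot dose series and time course let you find 20 to 70% positive per colour, after the reporters come on but before much division.

The key check is whether the double fraction is close to g times r. An excess usually means uneven uptake, which makes the formula underestimate. In that case, fit within bins of the delivery marker, or use a zero-inflated model if some cells simply receive nothing. A deficit suggests competition or missed dim signals. Simulating counts with known means will let you test the pipeline before imaging starts.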